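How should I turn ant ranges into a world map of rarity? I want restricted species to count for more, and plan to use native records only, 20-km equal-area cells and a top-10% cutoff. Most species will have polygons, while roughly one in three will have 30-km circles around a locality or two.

Introduced ants are the familiar worry, but your native-only rule deals with them. Look instead at whether "restricted" will measure just one thing. When an index also climbs with an unrelated trait, the winners may merely have more of that trait. Bacteria ranked for surfactant activity by their halos on oiled agar, for instance, gain an advantage if their molecules travel well.

Your ants gain an advantage by being seldom recorded. Under the conventional weight of 1/A, their understated range areas become enormous scores, and collection sites masquerade as hotspots.

You need damping on a scale that dwarfs those circles. Keep every species and sum 1/(A + c), beginning at c = 60,000 km², some twenty circles' worth. This value hasn't been validated against true ranges, so compare widely spaced values from zero to 120,000 km². Choose the smallest that suppresses most lone specks while retaining small centers that surveys support.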